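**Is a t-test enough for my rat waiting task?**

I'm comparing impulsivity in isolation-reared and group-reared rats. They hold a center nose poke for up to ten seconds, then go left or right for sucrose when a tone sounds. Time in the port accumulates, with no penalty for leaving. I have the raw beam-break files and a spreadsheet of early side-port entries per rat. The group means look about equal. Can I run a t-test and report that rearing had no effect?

**Best answer:** Go back to the raw files first. Your spreadsheet misses every response a rat started and then canceled. These take less effort and are usually several times as common as completed responses, so a rearing effect could be hiding there.

Label each center exit before the tone by what follows. A quick return without a side-port visit is a premature initiation, while a side-port entry before the tone is a false alarm. With group labels hidden, use the withdrawal durations to set cutoffs for beam flicker and long absences. Check video if you have it, since harsh filtering deletes real initiations.

Calculate both as events per trial for each rat, allowing several per trial and dropping correction trials. Choose a boundary between short and long holds before comparing these rates, because easy trials can dilute an effect. Then test rearing, hold length and their interaction, accounting for sex and repeated measures.

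Report both outcomes, whichever way they fall. Your current test could show only whether completed premature responses detectably differ.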